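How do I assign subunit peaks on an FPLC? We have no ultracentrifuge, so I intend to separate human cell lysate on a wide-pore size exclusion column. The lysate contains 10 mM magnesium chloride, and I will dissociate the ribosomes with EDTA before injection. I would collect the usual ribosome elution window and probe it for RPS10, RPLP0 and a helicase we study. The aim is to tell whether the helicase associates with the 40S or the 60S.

Ribosomal proteins can elute apart from their subunits once EDTA is added. With HeLa lysate and 30 mM EDTA, RPS10 is undetectable in the 40S peak and comes off late with smaller complexes. RPLP0 divides between the 60S and a pool with no 28S rRNA. Your blots could therefore miss the small subunit and suggest large subunits where there are none. Your usual window is also an imperfect guide, as dissociated subunits elute slightly earlier than native ones.

Here is how to run it.

1. Split one lysate. Leave half untreated and run it in magnesium buffer. Add 30 mM EDTA to the other half, and replace the magnesium in its running buffer with 30 mM EDTA.
2. Confirm from the traces that treatment removes the polysome and 80S peaks.
3. Collect the entire elution, including the late fractions, and save some input. Otherwise a displaced protein will appear simply to be missing.
4. Extract both RNA and protein from the fractions. For each run separately, use absorbance together with 18S rRNA to place the 40S and 28S rRNA to place the 60S. This step matters most, because every later comparison rests on it.
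5. Blot the whole elution beside the input, and compare each marker and the helicase with the rRNA profiles.
6. Check that the rRNA is intact and the proteins are full length, since degradation could be mistaken for release.

If the helicase follows one rRNA, that supports association with that subunit. If it moves late, binding remains possible, because a true ribosomal protein moves there too.

The loss of RPS10 is known qualitatively, in HeLa lysate containing CHAPS and heparin. Other lines and buffers are unsettled, and these runs will show what yours do. Assign the peaks by rRNA, leave RPS10 out of that decision, and accept a protein marker only where it tracks its rRNA.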